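An effect can end long before the experiment does, and a late observer then underestimates it.

Take fish tanks dosed with a little antibiotic. The bacteria in the water change, but a week or so after dosing ends they can resemble controls, possibly because exchanging the water flushes the evidence away.

Or take monkey blood cells meeting inactivated virus. We detect their interferon by trapping it inside them. Sooty mangabey cells make it only briefly, so if we set the trap late, they seem unresponsive. In both cases, we arrive after the signal has faded.

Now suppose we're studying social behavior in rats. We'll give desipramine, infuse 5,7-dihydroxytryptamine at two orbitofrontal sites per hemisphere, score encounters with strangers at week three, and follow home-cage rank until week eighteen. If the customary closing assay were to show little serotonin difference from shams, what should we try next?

Before you suggest a higher dose, count the fifteen weeks between encounters and assay. That is our washout period, and dissection is our late trap. We could be blaming the surgery for a deficit that has healed.

In fact, orbitofrontal serotonin falls by roughly 80% at three weeks and can return completely by about three months, though medial prefrontal serotonin returns only partway. Near-sham values are what we should expect, however many rats we assay. So keep the behavioral data and the dose. Repeat the infusions in a separate cohort with its own shams, power it for the early deficit, and collect it at week three.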